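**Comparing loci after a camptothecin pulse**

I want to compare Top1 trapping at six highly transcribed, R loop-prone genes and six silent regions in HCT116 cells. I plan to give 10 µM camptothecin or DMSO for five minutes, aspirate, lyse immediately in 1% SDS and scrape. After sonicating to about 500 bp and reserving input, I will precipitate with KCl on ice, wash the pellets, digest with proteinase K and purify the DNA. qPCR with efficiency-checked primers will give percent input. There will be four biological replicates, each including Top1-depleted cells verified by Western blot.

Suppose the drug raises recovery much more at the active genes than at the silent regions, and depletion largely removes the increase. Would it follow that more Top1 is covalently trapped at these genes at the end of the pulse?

A Top1 molecule on an active gene repeatedly nicks DNA, attaches to the broken end and reseals it. Camptothecin enters cells quickly and stalls resealing, so five minutes at 10 µM should populate the covalent state well. My first worry is that this state reverses rapidly once the drug leaves. A rinse or trypsinization would give the enzyme time to escape, but here it stays in a film of drug-containing medium until SDS unfolds it. Once denatured, it cannot reseal, so the linkage should survive sonication and the wait on ice.

Could the cell have processed the complexes already? Trapped Top1 is eventually degraded, and transcription begins to stall early, but five minutes allows little removal. Any early response is also part of the state you are asking about, since the claim concerns the end of the pulse.

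Next I follow a fragment into the precipitate. Potassium brings down SDS-coated protein with any attached DNA, whatever the protein's identity, so other adducts or entrained free DNA could contribute. However, SDS strips noncovalently bound polymerases and histones, an R loop alone provides no protein anchor, and DMSO reveals the background. Depletion could lower transcription and thereby reduce some other adduct, but that is a strained explanation for a rapid, SDS-resistant signal requiring both Top1 and its selective poison.

I also wonder whether active and silent chromatin shear or amplify differently. Shearing after denaturation reduces that difference, while locus-matched inputs and checked primers account for abundance and efficiency. A Top1 nick inside an amplicon spoils one strand, but the other generally remains a template, and any loss would tend to understate trapping at the active genes.

Yes, I am fairly confident that this result would mean more Top1 is covalently trapped at those genes than at the silent regions when the pulse ends, within the resolution of your fragments. The risk of an artefact producing the whole pattern seems low, and I would go ahead as planned.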